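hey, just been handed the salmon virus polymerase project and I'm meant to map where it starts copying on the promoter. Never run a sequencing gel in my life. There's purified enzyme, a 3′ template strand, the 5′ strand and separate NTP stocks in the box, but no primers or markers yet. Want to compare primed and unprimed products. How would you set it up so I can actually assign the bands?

I'd assign the bands using both sequence-matched markers and reactions that stop at known bases. Length alone can mislead, because these polymerases can start internally, realign or add an extra base.

Assuming this is infectious salmon anaemia virus, order dinucleotide primers complementary to template positions 1 and 2, 2 and 3, and 3 and 4. Also order RNAs matching the predicted runoff products from positions 1, 2 and 3. You'll need T4 polynucleotide kinase, gamma-32P ATP for the markers, an alpha-32P NTP that is incorporated early, and ideally 3′-deoxy NTPs.

Start with 10 µL containing 200 nM enzyme, 250 nM of each strand, 50 mM HEPES pH 7.5, 100 mM NaCl, 5 mM magnesium chloride and 1 mM DTT. Bind the 5′ strand first. Add 0.5 mM of three NTPs, 10 µM of the fourth plus its label, and 100 µM primer where needed. Try an hour at 20 to 25 °C. Keep the likely initiating NTPs high, since unprimed starts need that.

I'd load these lanes:

- Run the unprimed reaction beside each primed one, with markers on both sides. An active enzyme may make no detectable unprimed RNA, so use the primer for positions 1 and 2 as your activity check.
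- Include no-enzyme and no-template controls.
- Replace one NTP at a time with its 3′-deoxy version, or simply omit it. A stop at a known template base lets you count back to the start, though misincorporation can add slightly longer bands.

Use a 20% acrylamide, 7 M urea gel in TBE. Pre-run for 30 minutes to about 50 °C, heat samples in formamide and EDTA for three minutes at 95 °C, and flush the wells just before loading 2 to 3 µL. Stop with bromophenol blue about halfway down, then phosphorimage. Practise with markers first, alongside someone who can train you in isotope work.

The main trap is that 5′ triphosphate, monophosphate and hydroxyl RNAs migrate differently. Treat a portion of each body-labelled product with phosphatase, inactivate it, then kinase with cold ATP to match your markers. If realignment remains ambiguous, sequence the product by 5′ RACE.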